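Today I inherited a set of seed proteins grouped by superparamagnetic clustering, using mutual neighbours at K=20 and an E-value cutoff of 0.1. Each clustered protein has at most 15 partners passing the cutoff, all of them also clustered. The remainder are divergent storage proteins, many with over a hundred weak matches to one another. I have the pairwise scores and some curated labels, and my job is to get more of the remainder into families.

The natural first move is to raise K and rerun everything. That causes trouble when established clusters acquire extra edges and their assignments deteriorate, which is the reason for increasing K gradually and freezing earlier results. But my clustered proteins have at most 15 eligible partners, all within the clustered set, so K=20 already includes every edge they can have. A larger K changes only the graph among the remainder. I will do the single rerun with the other settings unchanged and check the newly placed proteins against the curated labels.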